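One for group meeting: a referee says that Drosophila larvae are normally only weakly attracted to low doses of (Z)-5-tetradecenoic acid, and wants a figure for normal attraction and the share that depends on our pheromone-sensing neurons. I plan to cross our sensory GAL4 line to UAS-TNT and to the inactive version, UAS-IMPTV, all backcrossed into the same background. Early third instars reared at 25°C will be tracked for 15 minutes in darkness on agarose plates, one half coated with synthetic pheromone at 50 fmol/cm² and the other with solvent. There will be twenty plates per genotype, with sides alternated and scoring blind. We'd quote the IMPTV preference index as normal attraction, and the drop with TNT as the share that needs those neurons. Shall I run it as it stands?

The design has to deliver both a difference between genotypes and an absolute figure for normal behaviour. The pheromone could diffuse into the agarose or across the midline, but a long-chain fatty acid is poorly volatile and should spread only about a millimetre in 15 minutes. Larvae could carry some across, and they also deposit this compound themselves, which might reduce the contrast at a low dose. That would affect both genotypes and is best handled by the usual practice of rinsing larvae and keeping numbers low. Darkness, alternated sides and blind scoring deal with directional and observer bias.

The signal then enters the sensory neurons, which in the control are making large amounts of a foreign protein. IMPTV lacks the protease activity that blocks release, so it is the right comparison for isolating that activity, and backcrossing removes most background differences. Neither feature shows that larvae carrying GAL4 and expressing IMPTV respond as strongly as unmanipulated ones. Nothing stated suggests that they are impaired, but a modest cost would matter most near threshold, and neither planned group could reveal it.

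That uncertainty passes straight into the reported numbers. A weak IMPTV index would appear to confirm the referee's claim about normal larvae, when it might describe only that genotype. It would also be the denominator of the share, which becomes unstable as the index approaches zero. The TNT comparison is very likely sound, while the label of normal is simply untested.

The experiment should therefore run with one addition, twenty interleaved plates of the background strain without transgenes. Its index should be quoted as normal attraction. The drop from IMPTV to TNT should be reported with its confidence interval, and expressed as a share of normal attraction only if the two controls agree and are clearly above zero.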